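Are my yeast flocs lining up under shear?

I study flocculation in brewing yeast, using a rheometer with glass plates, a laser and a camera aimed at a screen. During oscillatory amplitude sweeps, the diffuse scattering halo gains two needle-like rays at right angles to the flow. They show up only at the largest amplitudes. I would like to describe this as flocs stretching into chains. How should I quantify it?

Start by imaging the cell without yeast at several rotations of the lower plate, and ideally the upper one, covering the whole swing. Keep the same beam position, exposure, gain and any polarizers.

Glass and optics can make those rays, even through crossed polarizers. Larger amplitudes bring new glass into the beam, so your threshold does not establish chaining, and one blank at rest could look misleadingly clean.

If any blank has rays, clean up or find a clear plate position and rerun. Exclude leftover artifacts as missing data, using the same blank-derived sectors at every amplitude. Subtracting a single background will not reliably remove something that changes with angle.

Then plot intensity around a fixed ring outside the beam stop. Trust peaks that repeat, pair up about 180° apart and tolerate small mask changes. Report hidden ones as unresolved, and describe your blanks and masks.

If the rays never appear in blanks, survive cleaning and reloading, and track amplitude reproducibly, keep them. Elongated flocs are then a reasonable interpretation.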